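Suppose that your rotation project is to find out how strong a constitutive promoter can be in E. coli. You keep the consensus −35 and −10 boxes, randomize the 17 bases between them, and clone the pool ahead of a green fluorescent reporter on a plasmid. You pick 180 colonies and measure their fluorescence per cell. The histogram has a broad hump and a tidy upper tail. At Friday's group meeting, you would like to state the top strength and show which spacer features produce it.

Before you quote a maximum, compare your colony counts and sequences with those of two control libraries. Give one a poor spacer length, say 15 bases, and put your random region into the other with no promoter boxes. Assemble all three side by side, in replicate, with equal DNA and the same competent cells.

Why bother? Promoters this close to optimal can lose most of their variants before any colony appears. The rest still make a lovely histogram, and picking another thousand will never bring back a lethal one.

So count first. Divide your library's yield by each control's yield to estimate survival. If the shortfall exceeds the scatter among replicates, suspect selection.

Then sequence several dozen clones from each library. Chance puts k specified bases at a given position with frequency 1/4^k, and the promoterless clones tell you what the synthesis really delivered. Compare against both. Bright versus dim won't do, because both groups had to survive.

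Those two comparisons matter most, but there are two follow-ups. Rebuild with a weaker ribosome binding site, recloning your best promoter as a yardstick. If stronger promoters now emerge, protein burden was limiting. If they don't, the ceiling may still be false, because transcription or the RNA itself may do the harm.

Also fix each enriched motif in an otherwise random library and see which way output moves. It may have saved cells by turning the promoter down. Even the extended −10 motif, which helps poor promoters, can lower output when present in tandem with consensus boxes.

The evidence here is narrow, covering one host, vector and reporter, so let your controls decide. If they match your library, use ordinary statistics. Otherwise, try repression until measurement, a single copy, or an unrelated reporter, trusting these untested fixes only once yield and composition approach the controls. Until then, call your best promoter the strongest recoverable in this construct, a lower bound.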